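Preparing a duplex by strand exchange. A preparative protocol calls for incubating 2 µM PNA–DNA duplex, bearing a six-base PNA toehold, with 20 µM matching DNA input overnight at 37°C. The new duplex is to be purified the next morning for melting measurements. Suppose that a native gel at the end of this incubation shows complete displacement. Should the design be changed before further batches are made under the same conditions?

The design can stay as it is. Toehold length becomes a concern when a DNA input must displace a strand from a PNA–DNA duplex quickly, especially at nanomolar concentrations. At 37°C, such reactions can continue to gain speed through ten bases, well past the six at which room-temperature all-DNA reactions level off. A six-base probe read after a few minutes may then report only part of its eventual signal.

This preparation depends only on the product present the next morning. The input is concentrated, the incubation lasts many hours, and the gel establishes that the exchange finishes in the time allowed. A longer toehold might bring completion earlier in the night, but it cannot improve on complete conversion. It would also require a new PNA synthesis and alter the duplex whose melting is to be measured.

Keep the six-base toehold, the concentrations and the overnight incubation. Check each batch on a native gel as usual, with the starting duplex in a neighbouring lane, and proceed to purification.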